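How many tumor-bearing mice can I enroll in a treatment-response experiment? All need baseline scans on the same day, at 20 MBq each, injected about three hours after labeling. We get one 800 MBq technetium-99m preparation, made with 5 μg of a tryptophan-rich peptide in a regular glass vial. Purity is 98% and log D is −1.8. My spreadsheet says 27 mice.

Count on five at most until you measure recovery. Your spreadsheet assumes everything leaves the vial, but glass can retain over 80% of such a peptide despite its log D. Then 800 × 0.2 × 0.98 × 0.71 for decay leaves about 110 MBq.

That loss is uncertain, so rehearse your recipe alongside silanized vials containing 15 and 30 μg. Substitute decay-corrected withdrawn activity divided by starting activity for the 0.2. Moderate carrier may even raise tumor uptake. Verify that by biodistribution, fix the formulation, and then set enrollment.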